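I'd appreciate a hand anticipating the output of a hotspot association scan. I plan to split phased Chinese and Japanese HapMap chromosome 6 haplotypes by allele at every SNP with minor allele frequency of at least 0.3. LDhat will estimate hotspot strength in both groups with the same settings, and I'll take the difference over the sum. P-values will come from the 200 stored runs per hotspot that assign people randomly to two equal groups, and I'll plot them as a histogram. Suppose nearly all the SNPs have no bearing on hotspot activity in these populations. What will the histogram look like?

Your haplotypes are first sorted by allele. Across a whole chromosome, almost every SNP is far from any given hotspot, so that sorting is essentially random with respect to the hotspot's genealogy. Nearby SNPs can separate lineages and change LDhat's estimates without affecting recombination, but they form a tiny share of the pairs.

Each group then becomes a rate estimate, and the difference over the sum removes the common scale while retaining sampling noise. That noise is compared with your stored splits, which differ slightly from the real ones. At worst, a 30:70 split raises the standard deviation by roughly 9% under ordinary sampling scaling, turning a nominal 5% into about 7%, and most splits are more balanced. Keeping each person's chromosomes together matters little, because they are nearly independent in outbred populations, apart from shared phasing errors. A large distortion would need LDhat's estimates to depend strongly on group size, which you could spot by plotting separately by allele frequency.

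Finally, the 200 runs restrict empirical P-values to steps of about 0.005. Reusing them makes each hotspot's histogram lumpy, but this averages out across hotspots.

You should see an approximately flat histogram, with about 5% in each of twenty bins and perhaps a small excess near zero.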